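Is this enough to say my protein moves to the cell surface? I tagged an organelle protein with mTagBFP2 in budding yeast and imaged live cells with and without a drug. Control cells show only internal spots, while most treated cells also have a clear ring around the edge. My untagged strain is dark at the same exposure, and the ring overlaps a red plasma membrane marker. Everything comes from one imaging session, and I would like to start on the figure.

Not yet, because the tag could be producing that ring. In budding yeast, many mTagBFP2 fusions to internal proteins give spurious plasma membrane signal, and one strain can show it in one experiment and lack it in the next. A single comparison can therefore mimic a drug effect. Your untagged strain excludes autofluorescence and your marker confirms where the signal lies, but a tag artifact passes both checks.

Rebuild the fusion with GFP, keeping the promoter, linker, terminus and copy number the same. Moving mTagBFP2 to the other end would leave the suspect in place. Image both strains together, with and without drug, on at least three separate days, and calculate the fraction of cells with rings for each day.

Claim relocalization only if rings reproducibly follow treatment with GFP too. If they appear only in blue, report a probable tag artifact. The evidence for this problem is qualitative and its cause is unknown, so your ring could be real. Until you have checked, describe it as a suspected artifact and draw no trafficking conclusion.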